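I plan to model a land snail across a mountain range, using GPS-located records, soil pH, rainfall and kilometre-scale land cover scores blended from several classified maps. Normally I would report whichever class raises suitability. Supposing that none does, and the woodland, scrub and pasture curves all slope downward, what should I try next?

Best answer: Imprecise coordinates are the usual suspect, but GPS fixes are ample for kilometre pixels.

Consider what else goes into your predictor. An index with a second ingredient makes cases that differ in that ingredient look different in the thing being measured. The underside of a wheat leaf can read wetter than its top on infrared indices, probably because structure or composition also affects the signal.

For you, the second ingredient is agreement between maps. Conflicting labels divide the score among classes, so a woodland snail on hard-to-map slopes could appear to dislike woodland along with everything else. For your snail this is only a suspicion.

Since blended values reflect both cover and agreement, test whether your curves are following classification uncertainty. Mask open water, take the maximum across all land classes in each pixel, and map it beside suitability. Compare your records with background points. If the snail's best sites have low maxima, visit some or inspect independent, finer imagery before calling it an edge species.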